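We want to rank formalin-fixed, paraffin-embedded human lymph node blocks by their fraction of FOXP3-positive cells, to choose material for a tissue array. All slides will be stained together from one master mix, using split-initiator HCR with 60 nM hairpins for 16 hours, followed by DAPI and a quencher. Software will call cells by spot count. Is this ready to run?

Batch variation would be most people's concern, but a single run from one mix takes care of it. However, you are combining abundant amplifying reagent with a long reaction. That pairing can yield signal where there is no target, probably through adsorption or spontaneous growth of the unused reagent. Spots made this way by your hairpins would promote negative cells to positive, perhaps unevenly between blocks, and you could spend cores on tissue with few FOXP3 cells.

Run a pilot first, because hairpin concentration needs choosing as deliberately as time. Overnight amplification at 6 nM reportedly gives less nonspecific signal while still allowing cells to be classified, though the evidence comes from one laboratory. Keep your 16 hours for brightness, and test 6, 20 and 60 nM per hairpin on neighbouring sections, with and without probes. Then screen the blocks at the lowest concentration that preserves detection in a known positive node.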